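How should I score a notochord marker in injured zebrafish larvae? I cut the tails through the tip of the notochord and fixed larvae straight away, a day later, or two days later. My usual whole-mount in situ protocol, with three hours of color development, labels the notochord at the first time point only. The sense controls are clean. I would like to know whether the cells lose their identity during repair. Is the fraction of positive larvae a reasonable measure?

Hold off on scoring until you know that a healed larva can give a positive. Reagents cross into a closed notochord poorly, and your first group is the one with an open end. A clean sense control cannot help here, since it is also blank when nothing gets in.

Work out your conditions on the healed larvae. In Xenopus tails one or two days after cutting, signal can be recovered with proteinase K for 15 minutes, washes of 10 minutes apiece in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. That recipe rests on limited observations in frogs, and your fish may need gentler digestion. Pilot enzyme concentrations at and below 10 µg/mL at room temperature, looking for notochord staining with the wound tissue still intact. Cut development short if the sense larvae darken.

You can test access by fixing healed larvae and then recutting some through the notochord. Specific staining that appears only in the reopened ones points to a barrier. Before claiming that the marker is lost, hybridize directly on sections.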